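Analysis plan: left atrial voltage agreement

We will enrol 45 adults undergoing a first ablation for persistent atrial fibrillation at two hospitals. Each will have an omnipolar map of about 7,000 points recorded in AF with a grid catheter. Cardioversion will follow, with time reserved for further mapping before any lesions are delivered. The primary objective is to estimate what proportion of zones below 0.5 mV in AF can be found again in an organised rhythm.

Each zone will be compared with two bipolar maps, paced from the proximal coronary sinus at 600 ms and then 250 ms. Both are required because voltage can fall with rate, and we expect most zones absent during slow pacing to reappear during fast pacing.

Zones will be classed as fixed (low at 600 ms), functional (low only at 250 ms) or unconfirmed (normal at both). The primary endpoint is (fixed + functional) / all zones assessed at both rates. Where the fast map is missing, zones normal at 600 ms will be recorded as indeterminate.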